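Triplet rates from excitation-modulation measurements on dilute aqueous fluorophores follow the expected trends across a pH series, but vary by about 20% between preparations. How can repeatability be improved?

The likeliest causes are drifting excitation intensity and differences in dissolved oxygen. To separate instrument from sample, measure one preparation five times, remounting each time, then three fresh preparations in the same session. Scatter mainly in the intersystem crossing rate points to the optics, while scatter in triplet decay points to oxygen or other quenchers.

1. Fix the irradiance. A 10% error in beam radius gives about 20% in excitation rate, which passes into the fitted crossing rate. Warm up the laser and modulator for 30 to 60 minutes, measure power at the sample, and keep focal depth and coverslip thickness constant.

2. Control oxygen and temperature. Oxygen usually dominates triplet decay, and refrigerated or freshly purified water may be far from equilibrium. Stir buffers in air at the measurement temperature for 30 minutes and hold samples within 0.5 °C. For purged samples, standardise flow and time and use gas-tight tubing.

3. Standardise the solutions. Use one batch of buffer at fixed concentration and ionic strength, with single-use dye aliquots kept dark. Mix acid and base stocks in set ratios, since back-titrating adds variable salt, and measure the final pH.

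4. Limit photochemistry. Keep the duty cycle at 1% or less, shuffle the pulse widths and interleave a short reference pulse. If that drifts by more than about 2%, stir, flow or reduce the dose.

5. Constrain the fit. Fit three or four powers globally with shared rates and measured background, because triplet and slower radical terms can trade off in a single curve.

Run a reference sample every session, and measure each complete pH series in one day in random order. If whole series shift together, report rates relative to that reference. If the scatter persists, four independent preparations bring a 20% standard deviation down to a 10% standard error, which may be all your trends need.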